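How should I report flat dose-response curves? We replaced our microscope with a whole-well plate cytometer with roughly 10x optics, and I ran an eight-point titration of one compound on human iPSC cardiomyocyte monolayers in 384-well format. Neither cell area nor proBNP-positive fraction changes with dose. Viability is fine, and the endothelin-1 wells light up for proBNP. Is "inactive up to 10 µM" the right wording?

Measure NPPA and NPPB by qPCR across your titration first, after 24 hours of treatment. Either can rise two- to fivefold beneath flat staining and size curves, and changing imagers doesn't fix that. Even endothelin-1 may yield brighter fibers covering less area in cells that haven't grown.

Add 10 nM bryostatin-1 as a moderate control, and scan it too, since your cytometer's sensitivity is untested. Use your wording only if both controls induce transcripts and both genes' confidence intervals, from independent differentiations, remain under a threshold set from vehicle noise.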